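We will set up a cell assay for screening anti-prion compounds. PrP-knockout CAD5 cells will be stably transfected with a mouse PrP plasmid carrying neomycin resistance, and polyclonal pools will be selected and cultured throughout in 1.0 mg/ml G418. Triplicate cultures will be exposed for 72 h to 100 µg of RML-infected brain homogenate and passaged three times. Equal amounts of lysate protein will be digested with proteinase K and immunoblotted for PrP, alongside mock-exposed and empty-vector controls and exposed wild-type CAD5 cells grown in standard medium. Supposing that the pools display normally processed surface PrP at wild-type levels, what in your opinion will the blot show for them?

This assay depends on prions in the inoculum converting cellular PrP, and on that conversion outpacing clearance and dilution as the cells divide. Restoring normal mouse PrP to knockout CAD5 cells supplies the substrate, so the pools would ordinarily be expected to behave like the wild type.

However, the two also differ in their medium. Only the transfected cells meet the inoculum in G418, at roughly 1.5 to 2 mM. Does resistance make that irrelevant? The resistance enzyme inactivates drug in the cytosol and protects ribosomes, but leaves plenty of intact drug at the cell surface and in endocytic compartments, where prions bind, enter and convert PrP. G418 is a polycationic aminoglycoside, and several polycations interfere with prion propagation. Here it vastly exceeds the seeds in concentration and is present throughout the vulnerable period when infection is being established. Healthy growth and normal surface PrP would not exclude such interference.

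I therefore expect the pools to show much weaker proteinase K-resistant PrP than the wild type, and possibly none, although the size of the loss needs measuring. Wild-type cells should give the usual three glycoform bands at roughly 19 to 30 kDa. Mock-exposed lanes should be blank, as should empty-vector lanes once residual inoculum has been diluted away. None of these controls would distinguish inhibition by G418 from poor intrinsic susceptibility of the pools.

Select in G418, then withdraw it for a passage or two before exposure and keep it out during the subsequent passages, checking that PrP expression persists. Infect the same pools with and without the drug side by side. Recovery of a strong signal after withdrawal would identify the cause. Settle this before screening, because a partly suppressed infection would narrow the assay window and distort the apparent potency of test compounds.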